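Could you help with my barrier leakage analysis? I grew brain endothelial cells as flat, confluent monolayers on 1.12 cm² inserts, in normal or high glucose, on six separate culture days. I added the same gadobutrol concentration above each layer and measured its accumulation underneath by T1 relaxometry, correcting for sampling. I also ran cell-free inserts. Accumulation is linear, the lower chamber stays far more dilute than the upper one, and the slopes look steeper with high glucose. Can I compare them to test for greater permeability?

Every monolayer covers the same known area, 1.12 cm², so yes, you can compare the slopes directly.

An uptake slope reflects permeability times surface. That becomes ambiguous in brain MRI, where regions contain unknown amounts of vessel wall. There, contrasts are reported with and without plasma volume, an imperfect proxy that can hide leakiness in wide vessels. Its direction in lesions also differs between labs and needs checking in each dataset. Your inserts fix the surface, so the standard calculation applies.

1. Fit the amount in the lower chamber against time to obtain dQ/dt for each insert.
2. Calculate Papp = (dQ/dt)/(A × C0), where A is 1.12 cm² and C0 is the starting upper concentration.
3. Remove the filter's contribution using 1/Pcells = 1/Papp − 1/Pblank.
4. Average replicate inserts within each condition and day.
5. Compare the six pairs, reporting the mean difference and its confidence interval.

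If that comparison supports an increase, report that the high-glucose layers are more permeable to gadobutrol.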